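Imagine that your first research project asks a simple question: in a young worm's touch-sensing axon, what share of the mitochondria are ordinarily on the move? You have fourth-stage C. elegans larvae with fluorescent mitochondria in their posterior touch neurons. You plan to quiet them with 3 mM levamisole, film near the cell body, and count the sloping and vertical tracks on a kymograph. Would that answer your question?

You would get about twice the share that you'd see in a worm held by a membrane with no drug. Put both worms in the same device and the gap remains, so levamisole itself raises the count. The odds are that it slows outward travel too.

So your default is to hold the animal under a flexible silicone membrane in plain buffer. Give every worm the same pressure, the same stretch of axon and the same definition of movement. Make sure that wobble doesn't meet that definition and that you can see the faint movers. Then divide movers by the total, one animal at a time, and treat speed in each direction as a separate result.

Now, you asked what happens ordinarily, and pressing on a worm could conceivably quiet its mitochondria. To check, film about fifteen drug-free larvae at your working pressure and fifteen under the lightest hold that works, and score them blind. If fraction and speed agree, keep your working pressure. If they differ, use the lowest pressure you can, and report your answer as motility under that restraint.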